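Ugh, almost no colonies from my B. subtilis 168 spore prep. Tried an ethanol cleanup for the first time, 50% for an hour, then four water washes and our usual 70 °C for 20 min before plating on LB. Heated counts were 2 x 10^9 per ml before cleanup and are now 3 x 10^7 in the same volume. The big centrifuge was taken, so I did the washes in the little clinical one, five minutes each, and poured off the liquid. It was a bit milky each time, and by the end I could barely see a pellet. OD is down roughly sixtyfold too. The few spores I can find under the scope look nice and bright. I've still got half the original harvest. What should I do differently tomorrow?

Spin harder and pipette off the washes, because you almost certainly poured your spores away. The milky liquid was unpelleted spores, and OD and counts both fell about sixtyfold, which means loss rather than killing. Keep the ethanol and heat steps as they are.

1. Start with a small portion of the remaining harvest, noting its volume and OD.
2. After the ethanol, spin at about 10,000 g for 10 minutes. If the big centrifuge is taken, use microfuge tubes at top speed for 3 to 5 minutes. With only the clinical one, try 30 minutes at maximum with shallow volumes.
3. Check that the supernatant is clear, and spin longer if it isn't. Pipette it off promptly, leaving a little behind, as pellets can loosen in water.
4. Save each wash in its own tube until you have counts, so you can spin down any escaped spores.
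5. Resuspend in the starting volume and read the OD. A modest drop is normal as debris goes. If it's large, check the saved washes and look for a film on the tube walls.
6. Heat and plate samples from before and after cleanup together. Around 10^9 per ml means you can process the rest.

Your first prep should still be usable wherever 3 x 10^7 per ml is enough.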